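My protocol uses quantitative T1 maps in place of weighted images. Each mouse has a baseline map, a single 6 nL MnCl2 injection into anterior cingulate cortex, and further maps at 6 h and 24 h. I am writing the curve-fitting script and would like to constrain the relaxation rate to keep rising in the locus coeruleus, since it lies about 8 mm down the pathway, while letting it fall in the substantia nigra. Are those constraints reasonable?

Your 6 nL deposit will be almost exhausted by the last map. At about 5 mm/h, manganese covers 8 mm in under two hours, so the overnight change reflects supply minus clearance. Expect the locus coeruleus to fall as its source empties, and the nearer nigra to rise, possibly fed through the striatum. Remove both constraints, since these directions are provisional. Calculate ΔR1 = 1/T1(t) − 1/T1(baseline) for each region, compare the two times within animals, and confirm that ΔR1 drops at the injection site.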